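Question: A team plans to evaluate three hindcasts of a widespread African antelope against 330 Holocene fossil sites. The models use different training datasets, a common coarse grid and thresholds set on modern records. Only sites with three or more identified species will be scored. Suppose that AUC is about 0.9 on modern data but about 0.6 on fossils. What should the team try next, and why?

Model answer: The evaluation keeps records according to their quality, and the tempting response is to be stricter still. But when quality travels with the property under study, each round of purification makes the remainder less typical. Similarly, passing enzyme-killed bacteria through a sterilising membrane can make them seem harmless to immune cells, possibly because inflammatory clumps stay behind.

Here the species minimum is the membrane, and what stays behind may be mostly sites in predicted-unsuitable areas. Tightening it would remove more easy true negatives, together with some missed presences. The team might then abandon useful models for failing on the "best" data.

They should vary the minimum to test their comparison, without expecting it to rescue discrimination. On evidence limited to one species, stricter filtering tends to lower specificity, AUC and the true skill statistic while raising sensitivity and precision, and modest fossil scores are unsurprising anyway.

They should restore all sites, then increase the minimum in steps of one to between five and ten, halting when either presences or absences run short. Each step needs its counts and prevalence, because rising prevalence alone improves precision. The finding to report is whether the three training datasets rank consistently throughout.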